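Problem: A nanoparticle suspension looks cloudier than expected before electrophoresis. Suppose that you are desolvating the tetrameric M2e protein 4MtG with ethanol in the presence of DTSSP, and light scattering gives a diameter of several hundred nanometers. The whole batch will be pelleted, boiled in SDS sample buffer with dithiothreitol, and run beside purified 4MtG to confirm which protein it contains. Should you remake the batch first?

Keep the batch. DTSSP added during desolvation does make 4MtG particles larger, increasingly so at higher doses, and when small particles are needed it should be withheld until they have been redispersed in buffer. Your particles are all going into reducing sample buffer. Dithiothreitol cleaves the disulfide in DTSSP, and heating with SDS separates the protein chains, so the starting diameter has no bearing on the identification. Pellet the suspension, boil it in the sample buffer, and compare its band with the purified reference as usual.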